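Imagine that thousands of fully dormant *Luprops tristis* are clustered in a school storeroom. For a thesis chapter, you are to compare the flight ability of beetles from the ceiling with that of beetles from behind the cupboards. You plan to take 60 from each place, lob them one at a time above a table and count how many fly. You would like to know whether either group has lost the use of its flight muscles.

**1. What would it mean if every beetle fell to the table?**

It would say little about their muscles. Fully dormant adults of this species fail to fly when tossed, even though they will fly off a wet tile en masse. Offering light or food is no remedy, as they respond to neither.

**2. How should you compare the two groups?**

Place an earthen tile in a plastic tray, not touching the sides, and half cover it with water. Put 20 randomly collected beetles on the exposed part, running three batches per location. Use one cutoff throughout, well beyond the slowest takeoff in a pilot, and report fliers out of the total. Whether the tile acts through wetness or through time to rouse is unsettled, but the steps work in both cases.

**3. What if one group stays on the tile?**

Enter it as showing no flight, since capable beetles can be missed. Confirm that active beetles fly from the same setup, then dissect the dormant ones. Claim degeneration only if the dissections show it.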